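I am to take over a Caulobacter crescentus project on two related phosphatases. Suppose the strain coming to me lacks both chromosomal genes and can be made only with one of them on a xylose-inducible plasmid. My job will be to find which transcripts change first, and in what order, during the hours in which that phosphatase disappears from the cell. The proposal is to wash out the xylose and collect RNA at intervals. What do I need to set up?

A strain with this history makes me wary of calling the pair essential. Vibrio cholerae O395 Δhnox ΔnosP also takes a plasmid to build, and it grows nearly normally after curing. If my question were how cells live with neither gene, I would try to get rid of the plasmid before anything else.

But I am being asked for the order of events while the protein falls. A stable null, however healthy, would have lacked it for many generations before I took a sample. It cannot give me that time course, so depletion is the right experiment whatever lies behind the awkward construction.

First, I'll find a xylose concentration that puts the phosphatase near its native level. Otherwise my early samples would mostly show recovery from overexpression.

Second, I'll run a pilot washout with immunoblots to see how quickly the protein goes. If it is stable, it will only halve with each doubling, leaving about an eighth after three. That will set my sampling window.

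Third, I'll grow three independent cultures to early exponential phase, wash them in warm medium, and split each into flasks with and without xylose. Both halves will get identical handling and the same antibiotic. I'll put wild type with empty vector through the same shift, to identify transcripts that simply respond to the sugar.

Fourth, I'll sample at the split and at close intervals afterward, stabilizing the RNA immediately. Each time point also gets an optical density reading and a protein sample. I'll dilute as needed to keep growth exponential.

Finally, I'll compare each depleted sample with its induced partner, allow for the sugar response, and order the changes by onset and by how much phosphatase remains. I'll describe them as responses to falling protein.

The washout goes ahead as proposed, starting with the xylose titration.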